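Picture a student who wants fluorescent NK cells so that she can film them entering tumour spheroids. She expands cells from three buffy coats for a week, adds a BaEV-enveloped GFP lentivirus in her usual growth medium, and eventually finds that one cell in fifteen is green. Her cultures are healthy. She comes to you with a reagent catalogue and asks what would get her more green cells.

Tell her to buy methylcellulose, because her medium is too runny. She should bring the complete transduction mixture to a measured 3 centipoise, leave the cells in it for a day, and wash. That typically gives five to eight times as many green cells without noticeable harm. Piling on virus achieves less. So do the catalogue's enhancers, and combining them with thickening gains nothing. Remember that the response falls again at higher viscosities, and that the cells apparently must express the envelope's receptor, as hers do for BaEV.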